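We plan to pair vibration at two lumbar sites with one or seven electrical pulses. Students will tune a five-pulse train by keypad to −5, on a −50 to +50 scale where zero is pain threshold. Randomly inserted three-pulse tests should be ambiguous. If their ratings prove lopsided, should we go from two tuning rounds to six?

Each extra round would again measure people while they hold the controls, for use when they don't. An expected, self-chosen stimulus probably hurts less, and painful neighbours may sensitize, so repetition reproduces the error. Your keypad will probably yield too much current, leaving tests mostly painful after either cue.

Expect the excess to be capable of swallowing both your five-point margin and the two dropped pulses. Nor can you wait for habituation, since people can double their current while their ratings go up. Keep recalibrating between blocks for drift, but try two test pulses or a target of −10. Neither is proven, so pilot with the real random sequence, looking for about 50% painful across cues. Confirm that seven pulses still hurt, and lengthen that train if they don't.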